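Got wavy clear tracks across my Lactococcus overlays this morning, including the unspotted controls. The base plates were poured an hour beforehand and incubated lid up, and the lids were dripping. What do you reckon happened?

Condensation is by far the best bet. Plates poured only an hour earlier are still wet, and incubating them lid up lets water drip onto the overlay and run across it, displacing cells before the lawn establishes. Water trapped between the layers can also make the soft agar slip or channel. Since the unspotted controls have tracks too, your samples aren't the cause.

For the next run, I'd change these things:

- Pour the bases the day before, with the agar cooled to about 50 °C, and leave them at room temperature. If you need them the same day, dry them open in a flow cabinet for 20 to 30 minutes, until there is no visible film of water.
- Bring the bases to room temperature or 30 °C, and replace any wet lids with dry sterile ones.
- Add 3 to 5 ml of fully melted, seeded 0.7% agar at about 45 °C. Spread it with one quick tilt, then leave it level and untouched for 15 to 20 minutes.
- Let the spots soak in completely, then incubate lid down at 30 °C in short stacks.

Before binning today's plates, tilt one under a lamp. Smooth agar over the tracks fits running water. Ripples, tears or lumps suggest that the overlay slipped or began setting as you poured, which dry, warm bases and quicker pouring should fix.

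I'd only chase phage if you see round plaques along the tracks or clearing returns on dry plates. In that case, soak a piece of cleared agar in broth, filter it and spot tenfold dilutions on a fresh lawn. Separate plaques at higher dilutions mean it's time to restart from frozen stock with fresh media.

Repeat the assay rather than measuring these zones, because the water may have moved your samples as well. If you pour bases and start a culture today, both will be ready tomorrow.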